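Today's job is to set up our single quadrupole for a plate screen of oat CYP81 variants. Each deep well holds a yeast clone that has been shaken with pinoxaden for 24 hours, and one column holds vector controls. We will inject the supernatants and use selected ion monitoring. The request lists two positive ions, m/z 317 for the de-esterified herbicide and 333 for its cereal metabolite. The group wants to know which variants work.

I should add m/z 347 as the main product channel, with 331 alongside it. These cover the carboxylic acid and the aldehyde. Over a day, the benzylic alcohol at 333 can disappear into acid, since yeast reductases can reverse aldehyde formation but effectively cannot undo the last step. With only the requested channels, working variants could look dead, and I could never recover the unrecorded ion. I will require acid above the vector wells and verify it with a standard. Blank variants get a microsomal assay before I label them inactive, since intact cells can miss activity.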